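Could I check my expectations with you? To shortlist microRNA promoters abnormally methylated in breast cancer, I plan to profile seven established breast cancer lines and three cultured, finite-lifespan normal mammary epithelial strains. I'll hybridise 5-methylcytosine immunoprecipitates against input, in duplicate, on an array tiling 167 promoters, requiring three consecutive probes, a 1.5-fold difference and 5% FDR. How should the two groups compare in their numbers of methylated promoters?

Breast cancers commonly hypermethylate CpG-rich promoters, including those of microRNAs, while normal mammary epithelium leaves most of them unmethylated. Could years in culture have added methylation to the lines? Probably some, and your shorter-lived strains won't fully control for that. But it would widen a difference that tumours already have, so the direction holds, and for a shortlist it just means that some candidates will drop out when later checked in tissue. Three consecutive probes and your thresholds should pick up the strong regional changes well. I'd expect clearly more methylated promoters in the cancer lines, with considerable variation between lines, and a smaller, fairly consistent set in the normal strains.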